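Rounded cells and a few small fibres are what to expect when C2C12 muscle precursors are transfected in suspension with GenJet. Being detached in concentrated polymer possibly stresses them, and they do better when treated as an attached layer. More generally, preparation that removes a normal support of cell life can depress the function you need.

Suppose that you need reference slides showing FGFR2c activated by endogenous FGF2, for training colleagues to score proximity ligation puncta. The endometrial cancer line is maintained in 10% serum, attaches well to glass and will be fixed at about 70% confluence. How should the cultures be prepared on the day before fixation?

Serum may support ligand production here as attachment seems to support fusion there. The conventional overnight starvation can diminish the cells' FGF2, leaving almost blank reference slides from cells that still respond strongly to added ligand. Other groups' experience is inconsistent, and certain FGF loops need no serum, so compare conditions before making a batch.

1. Wash the cultures and give the main set fresh 10% serum for 16 hours. Give a parallel set 0.5%.
2. In each set, include wells given 10 ng/mL FGF2, 300 nM of the inhibitor infigratinib, both, or vehicle for the last half hour.
3. Fix in 4% paraformaldehyde for 30 minutes. Run the assay, and stain spare vehicle wells for FGF2.
4. Make the slides in full serum unless starvation preserves both the ligand and the inhibitor-sensitive basal signal.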